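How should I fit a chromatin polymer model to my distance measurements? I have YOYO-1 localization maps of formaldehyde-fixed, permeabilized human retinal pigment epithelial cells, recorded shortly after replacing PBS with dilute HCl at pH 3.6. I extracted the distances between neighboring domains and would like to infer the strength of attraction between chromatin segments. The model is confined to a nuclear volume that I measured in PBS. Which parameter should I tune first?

The usual approach is to increase attraction until the simulated distances match, but here that would absorb a preparation artifact into your parameter. A jump to pH 3.6 can shrink fixed nuclei by about 40% in volume within minutes, even in nearly salt-free water. You would be fitting contracted distances inside an uncontracted boundary.

Get better distances before tuning anything. Put newly stained cells in a sealed chamber of fresh PBS containing glucose oxidase at 0.5 mg/ml, catalase at 40 µg/ml and 10% glucose. Over three to five hours, the pH drifts toward 3.7 with far less distortion. Track it in a second chamber, and acquire once isolated flashes appear at roughly 20% of the original brightness. Compare confocal volumes and EdU focus spacing in the same nuclei before and afterward.

For a provisional fit to the old maps, use 0.6 times the PBS volume and divide distances by 0.84 only as a separate sensitivity test with the original boundary. These factors have limited support from one cell line, and rescaling need not recover local structure.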